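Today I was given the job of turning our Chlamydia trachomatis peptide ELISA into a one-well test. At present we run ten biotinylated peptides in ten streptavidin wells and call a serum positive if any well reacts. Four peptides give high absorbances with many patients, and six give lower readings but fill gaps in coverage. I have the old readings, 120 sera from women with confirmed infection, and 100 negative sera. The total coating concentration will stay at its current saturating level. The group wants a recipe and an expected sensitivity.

I could pool all ten and quote our present sensitivity, but that coverage was measured with each peptide filling a well. In a pool, a serum typically reads below its best single peptide. Only about one neighbor in ten would be identical, so antibodies would probably bind by one arm more often and wash off. Having antigen in excess would not protect me.

Peptide strength matters most. I should allow for losing a few percentage points of sensitivity with strong peptides, and possibly twenty or more with moderate ones. Small pools behave differently from lab to lab, so I must measure even those.

1. I will reserve some sera for confirmation, then rank the peptides by signal and frequency of recognition, giving little credit for readings barely above the cutoff.
2. My first pool will contain only the four strong peptides, each at one quarter of the total concentration. Ideally they will represent several proteins.
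3. I will run the pool beside the individual peptides on the same sera, with identical conjugate and substrate, including weak reactors and those recognizing just one peptide. I will subtract each serum's no-peptide background.
4. Every pool will get its own cutoff from the negatives. A higher cutoff could cost me positives too.
5. I will calculate retention as pooled signal divided by the serum's highest individual signal, estimating it separately for weak reactors. A serum is at risk if its best signal is below the pool's cutoff divided by typical retention. If the cutoff were 0.2 and retention 0.5, that would mean anything below 0.4.
6. I will try the moderate peptides one at a time. Each dilutes the others, so it stays only if it gains more positives than it loses at matched specificity.
7. On the reserved sera, I will compare the final pool with both the ten-well test and the best single peptide.

I will quote that sensitivity. If it is too low, we keep separate wells or look for stronger epitopes.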